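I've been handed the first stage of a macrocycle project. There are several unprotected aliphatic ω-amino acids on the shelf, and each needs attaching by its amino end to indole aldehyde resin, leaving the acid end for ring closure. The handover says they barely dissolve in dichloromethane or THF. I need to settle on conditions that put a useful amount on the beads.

First I need a solution. Acetic acid worries me because it protonates amines, but with excess amino acid, reductive amination works in 3:2 acetic acid/methanol. That saves making esters or salts.

Next I need to remove water. My instinct in acid is trimethyl orthoformate, yet that could cost me about two thirds of the loading available with 3 Å molecular sieves. So I'll use sieves, generously. The margin isn't well established across chain lengths, and I can check mine with two small parallel tubes.

For 150 mg of resin, about 0.12 mmol, I'll fully dissolve 20 equivalents in 7.5 mL glacial acetic acid. That joins the resin, 5 mL dry methanol and 5 g of pellets for 18 hours of shaking at 37 °C.

The pellets must come out before reduction, so I'll decant and reuse the supernatant to rinse out stranded resin. Then I'll add 30 equivalents of NaBH3CN in 2.5 mL dry methanol and stir for 18 hours at room temperature. Hydrogen and possible HCN mean I need a vented tube, a hood and a cyanide waste bottle. After washing away the dust, I'll Fmoc-protect each batch and assay it.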